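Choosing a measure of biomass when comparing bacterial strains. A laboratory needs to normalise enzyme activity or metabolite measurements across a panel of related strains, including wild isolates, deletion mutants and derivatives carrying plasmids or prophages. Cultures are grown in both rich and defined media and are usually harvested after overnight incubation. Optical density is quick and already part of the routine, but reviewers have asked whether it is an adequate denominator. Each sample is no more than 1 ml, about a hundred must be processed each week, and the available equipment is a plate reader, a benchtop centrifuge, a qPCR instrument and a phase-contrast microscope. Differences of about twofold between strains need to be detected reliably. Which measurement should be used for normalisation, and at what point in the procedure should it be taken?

Use total protein, measured on the same sample as the assay and representing the cells at the moment of harvest. OD depends on cell size, shape, capsule and clumping, all of which can differ between these strains and media enough to mimic or hide a twofold effect.

1. Harvest at a consistent growth stage and record the OD, diluted into the linear range. Overnight cultures can lyse, particularly those carrying prophages, some of which allow normal exponential growth and then lyse much of the culture early in stationary phase without any added inducer. Record a full growth curve once per strain and medium. If OD falls, harvest before the peak, because no denominator corrects for leaked contents.
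2. For enzymes, pellet up to 1 ml and wash once in buffered saline, since rich medium interferes with protein assays. Lyse the cells, then measure activity and protein in the same cleared extract. Check lysis by phase contrast, and avoid or account for added lysozyme.
3. For metabolites, quench and extract immediately, because washing changes the pools. Measure protein in a parallel washed pellet taken at the same time, dissolved in 1% SDS at 95 °C for ten minutes.
4. Run a microplate BCA assay in duplicate, typically with 25 µl of sample and 200 µl of reagent for 30 minutes at 37 °C, reading at 562 nm. Include BSA standards in the matching buffer. A hundred samples need about three plates, and pellets can be frozen for batching.
5. Use at least three independent cultures per strain, include a reference strain in each batch, and compare within each medium.

Bradford is better if the extracts contain reducing agents, although it tolerates detergent poorly. Microscope chamber counts suit questions about amounts per cell, but are slow. Avoid qPCR because genome copies per cell vary, and colony counts because they miss dead cells and undercount clumps. Dry weight is impractical from 1 ml.

For the reviewers, plot protein against OD across the panel. If the ratio is constant to within about 20%, that also supports your existing OD-normalised data.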